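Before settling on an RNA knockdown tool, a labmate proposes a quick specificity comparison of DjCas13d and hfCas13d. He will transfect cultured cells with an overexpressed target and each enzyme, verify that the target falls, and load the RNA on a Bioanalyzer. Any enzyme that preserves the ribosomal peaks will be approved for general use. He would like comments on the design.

That rule would approve DjCas13d, which preserves those peaks while throwing hundreds of genes off when its target is plentiful. It usually passes the much cleaner hfCas13d too, and might even reject it, although the evidence for such an inversion stops at one guide.

He should add mCherry that neither guide targets and measure its drop at 48 hours relative to each enzyme's non-targeting control. Provided both knock down well, the smaller drop picks the candidate. Reserve approval for triplicate RNA-seq, and go directly to sequencing for any endogenous target.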